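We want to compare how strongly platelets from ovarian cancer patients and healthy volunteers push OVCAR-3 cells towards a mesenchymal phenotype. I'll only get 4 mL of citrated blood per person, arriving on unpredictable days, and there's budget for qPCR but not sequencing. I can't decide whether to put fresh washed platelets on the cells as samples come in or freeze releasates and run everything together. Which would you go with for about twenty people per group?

I'd freeze releasates and run them together. With forty people arriving unpredictably, week-to-week variation in the OVCAR-3 cells could easily swamp the group difference. The trade-off is that you measure secreted factors and lose the effects of platelet contact.

Process each sample at room temperature within a fixed window, ideally two hours. Spin at 200 g for 15 minutes without the brake, take the upper plasma well clear of the buffy coat, add 1 µM PGE1 and pellet at 800 g for 10 minutes. Wash once, resuspend in Tyrode's buffer at 3 × 10⁸/mL and rest for 30 minutes. Expect roughly 1 mL, sometimes less. Matching counts matters because patients often have thrombocytosis, but record the original count too.

Add calcium to 1 mM and activate with 20 µM TRAP-6 for 15 minutes at 37 °C, which avoids carrying thrombin onto the cells. Pellet the platelets, clear the supernatant at 13,000 g for five minutes, and store single-use aliquots at −80 °C in low-binding tubes.

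Before using patient samples, pilot pooled healthy releasate at 5, 10 and 20% in low-serum medium for 24 and 48 hours, and choose a dose below saturation. Include 5 ng/mL TGF-β1, since OVCAR-3 is quite epithelial and may respond modestly. SERPINE1, SNAI2, VIM, FN1 and CDH1 with two reference genes make a reasonable panel.

For the main run, use duplicate wells and mix the groups across plates, each with TRAP-6 buffer, TGF-β1 and pooled releasate controls. Treat each person as one replicate. Match for age, collect before surgery or chemotherapy if possible, and record aspirin, NSAIDs and anticoagulants.

Fresh platelets are the better choice if contact is central to your hypothesis, or if the pilot shows they work and releasate doesn't. In that case, use cells thawed from one bank on a rolling schedule and pair each patient with a same-day control. Otherwise, five or six fresh pairs would make a useful follow-up.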